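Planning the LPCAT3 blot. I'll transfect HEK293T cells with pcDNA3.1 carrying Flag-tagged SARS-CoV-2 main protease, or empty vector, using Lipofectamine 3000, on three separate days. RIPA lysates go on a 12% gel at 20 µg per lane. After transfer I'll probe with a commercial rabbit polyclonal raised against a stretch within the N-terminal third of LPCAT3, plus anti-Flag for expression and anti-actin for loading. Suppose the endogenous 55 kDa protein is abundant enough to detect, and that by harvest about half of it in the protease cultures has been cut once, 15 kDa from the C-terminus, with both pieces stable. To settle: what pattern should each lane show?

An antibody detects only the pieces that retain its epitopes. One cut 15 kDa from the C-terminus gives an N-terminal piece of about 40 kDa, which contains the whole immunising stretch, and a 15 kDa piece that this antibody will miss, however stable it is.

Could an unrelated protein recognised by the polyclonal pass for the fragment? It would normally appear in the empty-vector lanes too. To mislead me, it would have to appear only with protease, at the predicted size, just as the full-length band weakened. That is too much coincidence to affect the prediction.

Empty-vector lanes should therefore show LPCAT3 at 55 kDa, with no cleavage product and no Flag signal. Protease lanes should show the 55 kDa band at roughly half its control intensity, plus a new band near 40 kDa of broadly similar strength. Anti-Flag should detect the protease at about 35 kDa in those lanes only. Actin, probed separately at about 42 kDa, should be even throughout. I expect this pattern from all three transfections.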